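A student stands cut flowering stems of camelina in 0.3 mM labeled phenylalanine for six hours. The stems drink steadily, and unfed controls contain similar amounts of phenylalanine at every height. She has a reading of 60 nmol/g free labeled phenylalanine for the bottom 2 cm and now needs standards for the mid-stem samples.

**Where should she center the standards?**
She should start near 60/20 = 3 nmol/g, spanning roughly 0.2–100. In Arabidopsis, expect 20–30 times less free label above the first 2 cm, probably because the lignifying base captures it.

**Why not calculate from uptake minus consumption?**
Feeding appears to accelerate consumption, so that subtraction greatly overestimates what remains. Neither steady drinking nor uniform native pools show that label spreads evenly.

**Will camelina behave identically?**
That is uncertain, so she should first measure labeled and unlabeled phenylalanine in consecutive 2 cm segments.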